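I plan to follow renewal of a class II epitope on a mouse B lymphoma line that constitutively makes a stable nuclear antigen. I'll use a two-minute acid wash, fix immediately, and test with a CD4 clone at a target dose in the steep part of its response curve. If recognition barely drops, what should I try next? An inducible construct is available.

Best answer: A saturated assay could hide a drop, but your target dose makes that less likely, and a peptide titration can confirm it.

You would be judging a whole approach by one version of it. Surviving a brief treatment doesn't establish resistance to all others, and assuming so pushes people towards indirect measurements that include extra steps. Your inducible construct would add the time needed to build up antigen, possibly days, making renewal look too slow.

In human B-lymphoblastoid cells, 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, can erase recognition of class II as well as class I, and the cells go on to present again. Nobody has established why, so treat it only as a candidate for your mouse line.

Try that exposure, neutralise with excess complete medium, and wash well. Cells fixed immediately should stimulate little above background, viability should hold, and a peptide pulse should restore stimulation. If all three checks pass, reculture beside unstripped cells and fix samples over several days to measure renewal directly.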